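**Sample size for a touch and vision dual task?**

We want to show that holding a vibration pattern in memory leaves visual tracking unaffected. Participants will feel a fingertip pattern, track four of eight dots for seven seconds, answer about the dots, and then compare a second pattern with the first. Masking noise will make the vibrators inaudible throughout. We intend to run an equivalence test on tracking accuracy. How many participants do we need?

**Best answer**

Reviewers usually ask whether people can hear the vibrators, but your masking takes care of that.

What undermines the calculation is that one task is sandwiched between the two halves of the other. Such a schedule can load the cost onto the surrounding task, probably because people protect the middle one. This happens with colour memory around tracking, even after calibration and with tracking answered first. Touch may differ, but your dots occupy the middle, so a large sample could pass the equivalence test while the tasks really do compete.

Pilot a version without the sandwich first. Deliver the vibration while the targets are being cued. At the end, present the comparison vibration and the dot probe simultaneously, and only then say which single answer you want, chosen at random. Calibrate both tasks to around 75%, and collect roughly 250 responses per task and load from each person. Any tracking cost that the schedule concealed should have a chance to appear. Base your sample size on the variability in that pilot.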